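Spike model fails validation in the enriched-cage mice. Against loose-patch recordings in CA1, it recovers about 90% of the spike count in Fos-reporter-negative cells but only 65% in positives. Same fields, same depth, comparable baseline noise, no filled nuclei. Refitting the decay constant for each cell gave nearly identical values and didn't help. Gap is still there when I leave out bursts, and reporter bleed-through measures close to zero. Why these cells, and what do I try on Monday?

My best bet is that each spike produces a smaller transient in the positives, so a model with a shared amplitude or threshold misses more of them. Fos-induced CA1 pyramidal cells tend to give less dF/F per spike with similar decay, at least in slices, which would explain why refitting decay didn't help. The mechanism is unknown. They could admit less calcium per spike, or have higher resting calcium, which raises F0 and shrinks dF/F. Lower indicator expression could also do it by making residual background a larger share of F0.

On Monday, use your existing paired recordings to average fluorescence around isolated, electrically recorded spikes, including those the model missed. Compare amplitudes per cell, in raw fluorescence and dF/F. Similar raw jumps on a higher baseline point to F0, while dim cells with small jumps suggest expression, so check background subtraction. Smaller jumps on a similar baseline favour reduced calcium entry.

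If amplitudes differ, fit amplitude and threshold by group and validate on held-out cells, checking single spikes and bursts separately. If they match, plot recovery against firing rate. Sustained firing can lift a rolling baseline even without bursts, so re-estimate F0 from electrically silent stretches and try relaxing the sparsity penalty.

Should the gap survive, correct counts using each group's measured recovery, with uncertainty bootstrapped by mouse and cell. Uncorrected, your positive-to-negative firing ratio is about 28% too low, so equal inferred rates would suggest that the positives actually fire more.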